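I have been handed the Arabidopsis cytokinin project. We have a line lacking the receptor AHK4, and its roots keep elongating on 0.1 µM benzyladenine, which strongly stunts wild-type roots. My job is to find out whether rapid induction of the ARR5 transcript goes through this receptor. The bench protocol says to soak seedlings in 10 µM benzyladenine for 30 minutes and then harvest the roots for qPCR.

The soak is a hundred times stronger than a dose that already stunts roots. At that level, other routes, perhaps the related receptors, could induce ARR5 in the resistant line and make AHK4 look dispensable. I will estimate the concentration giving 90% inhibition of wild-type root growth, treating plates as a rough guide to liquid. Both lines will get vehicle and about 1, 10 and 100 times that value, plus lower doses if wild type is already saturated. I will judge dependence where wild type first responds clearly, and record where it ends.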